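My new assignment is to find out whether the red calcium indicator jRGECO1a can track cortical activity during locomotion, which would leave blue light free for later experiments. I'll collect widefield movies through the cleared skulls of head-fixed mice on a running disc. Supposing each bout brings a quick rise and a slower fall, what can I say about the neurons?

The natural first move is to average ΔF/F and call it activation followed by suppression. But with green fluorescence through cleared skull, calcium-insensitive GFP produces that same sequence. For red, I need a control of matching color.

I'll prepare two or three mice with a calcium-insensitive red fluorophore, matching expression, surgery, optics and running. After identical processing, I'll compare regional onset averages, early and late. Wherever jRGECO1a clearly exceeds the controls, I'll attribute the response to calcium. Wherever they're comparable, I'll make no neural claim from those movies.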